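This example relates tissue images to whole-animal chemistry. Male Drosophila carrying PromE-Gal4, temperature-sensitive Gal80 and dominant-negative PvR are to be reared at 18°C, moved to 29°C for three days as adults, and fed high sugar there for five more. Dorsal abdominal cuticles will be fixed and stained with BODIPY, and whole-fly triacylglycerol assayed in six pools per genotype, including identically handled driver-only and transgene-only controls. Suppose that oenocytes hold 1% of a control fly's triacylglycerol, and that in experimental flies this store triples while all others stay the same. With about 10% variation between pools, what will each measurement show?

I'll start with the bookkeeping. If a control fly holds 100 units of triacylglycerol, its oenocytes hold one. Tripling that gives 102 units overall, a 2% rise. With 10% variation and six pools per genotype, the standard error of the difference is about 6%, three times the effect. I would need roughly 400 pools per genotype to detect it reliably.

Imaging examines the oenocytes directly, so the threefold change is undiluted. Could neighbouring fat body obscure it? That tissue is much richer in lipid and could swamp a measurement of the whole cuticle, but oenocytes form recognisable clusters that confocal sections can separate. I would outline those cells and measure droplet area or volume per cell, without expecting brightness to scale exactly with lipid mass.

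I therefore expect clearly more or larger BODIPY-positive droplets in experimental oenocytes than in either control, with unchanged fat body, while whole-fly triacylglerycol shows no detectable difference. The two results agree, because a large change in such a small store barely moves the total.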